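Ten bases are enough to hide a regulatory motif. I learned this reading about RNA splicing assays, where an insert published as neutral can itself suppress a splice site, so that true suppressors compared with it score as inactive. A control's reputation evidently says little about whether it moves the particular thing being measured.

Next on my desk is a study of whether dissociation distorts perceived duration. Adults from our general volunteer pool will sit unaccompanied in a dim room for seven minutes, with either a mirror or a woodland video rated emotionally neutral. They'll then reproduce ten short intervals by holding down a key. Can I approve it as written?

This is another borrowed neutral standard, and the woodland was vetted only for emotion. Its hidden activity is dissociation: watching such a video passively, alone in dim light, raises depersonalization/derealization (DPDR) in average and high scorers on trait dissociation. Like the insert, it would pull the baseline toward the treatment, and we could miss a real distortion of time.

Splicing researchers can average several unrelated inserts, but several nature videos might all share the fault. I'll ask for a different activity, seven minutes of reading a factual article in the same room and light. It appears to leave DPDR fairly stable, although it can deepen absorption. We'll collect trait scores another day, and rate both states at baseline and on either side of the timing task. Equal timing will mean little unless DPDR rises in gazers and stays put in readers.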